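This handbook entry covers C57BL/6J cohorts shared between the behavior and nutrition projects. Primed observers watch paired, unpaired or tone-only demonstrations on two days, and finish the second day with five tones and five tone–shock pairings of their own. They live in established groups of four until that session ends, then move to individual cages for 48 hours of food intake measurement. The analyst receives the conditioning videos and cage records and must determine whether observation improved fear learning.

A freezing score can reflect only what happened up to the moment of recording. Housing C57BL/6J observers alone from a day before observation can reduce their later acquisition, but these cohorts enter individual cages after the last video. The standard analysis therefore stands.

1. Include the shared cohorts without any housing adjustment, because the feeding measurements cannot alter earlier behavior.
2. Conceal the condition labels, so that expectations do not influence scoring.
3. Time immobility over all 30 seconds of unshocked tones and the first 28 seconds of shocked tones. This leaves out the reaction to the shock.
4. Convert each time to a percentage of its window, so that the trial types are comparable.
5. Summarize trials 1–6 and 7–10 separately, because a mouse's own pairings can affect its score only from trial 7.
6. Compare paired observers with tone-only controls to estimate the improvement, and with unpaired controls to account for nonassociative fear.
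7. Include the original home cage as a random effect, because cagemates tend to resemble one another.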